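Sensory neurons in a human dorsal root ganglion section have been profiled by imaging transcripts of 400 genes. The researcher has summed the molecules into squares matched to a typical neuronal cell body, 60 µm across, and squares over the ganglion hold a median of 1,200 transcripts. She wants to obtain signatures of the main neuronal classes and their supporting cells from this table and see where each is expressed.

A square of width w collects, on average, N = ρw² transcripts, where ρ is the detected density. If cell type k supplies a fraction fₖ of them and devotes a share pₖ(g) to gene g, then

expected count of g = N × Σₖ fₖ pₖ(g).

Counts are thus linear mixtures of signatures, which independent component analysis seeks to separate. Squares need not be pure.

Under Poisson sampling, a count with mean m has relative noise 1/√m. When marker means fall below about one, noise obscures their shared variation. This probably explains why 10 µm squares with modest panels can yield single-gene components and need widening.

Here, matching these large neurons gives w = 60 µm and N near 1,200. A marker making up 1% of a square's molecules averages 12 counts, so related genes can visibly vary together. Her grid can stay.

She should drop squares below five transcripts, apply sctransform to all genes, and fit about 100 FastICA components. She then orients extreme weights positively, keeps components with kurtosis above 3, and annotates them from their maps and high-loading genes (|z| ≥ 3), merging duplicates and discarding artifacts.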